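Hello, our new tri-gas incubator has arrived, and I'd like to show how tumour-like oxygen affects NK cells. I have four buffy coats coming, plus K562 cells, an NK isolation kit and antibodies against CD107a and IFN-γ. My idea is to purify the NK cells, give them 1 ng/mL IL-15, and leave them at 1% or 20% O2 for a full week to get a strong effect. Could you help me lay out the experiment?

Skip the isolation and do your main staining on day 3. Whole PBMCs should show reduced CD107a and IFN-γ then, whereas purified NK cells respond to K562 about equally at either oxygen level. Waiting a week works against you even with PBMCs. Degranulation levels out and IFN-γ ends up higher in hypoxia, most likely because well-oxygenated cells divide and their cytokine production fades.

Load the PBMCs with a proliferation dye and seed plates for days 3 and 7. At each harvest, incubate with and without K562 for five hours, keeping every plate at its assigned oxygen. Subtract the no-target percentage, then divide the hypoxic response by the normoxic one for each donor. Graph the separate responses too. If hypoxic IFN-γ comes out ahead, compare matching dye peaks, where a smaller gap implicates division.

On day 7, count dead targets as well. Expect poor killing despite normal CD107a.

Treat these four donors as a pilot. The pattern has thin support and comes from pressurized cultures, so your incubator may behave differently.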